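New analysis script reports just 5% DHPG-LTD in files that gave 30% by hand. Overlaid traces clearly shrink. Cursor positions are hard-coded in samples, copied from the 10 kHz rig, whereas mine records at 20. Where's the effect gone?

Your cursors are almost certainly measuring the wrong part of the sweep. At 20 kHz, the copied sample numbers land at half the intended time and span half the duration. A window meant for 12 to 14 ms now reads 6 to 7 ms, so it may be catching the baseline, artefact or fibre volley instead of the EPSP.

Doubling the indices is the quick test. For the lasting fix, define every window in milliseconds from stimulus onset and convert using the sampling rate in each file's header. Check the baseline window, filters and slope calculation for the same assumption.

Plot the cursors over traces from before and after DHPG, and confirm that one file returns about 30%. If it doesn't, check that the script averages the same minutes you used by hand. Then rerun every 20 kHz file it has processed.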